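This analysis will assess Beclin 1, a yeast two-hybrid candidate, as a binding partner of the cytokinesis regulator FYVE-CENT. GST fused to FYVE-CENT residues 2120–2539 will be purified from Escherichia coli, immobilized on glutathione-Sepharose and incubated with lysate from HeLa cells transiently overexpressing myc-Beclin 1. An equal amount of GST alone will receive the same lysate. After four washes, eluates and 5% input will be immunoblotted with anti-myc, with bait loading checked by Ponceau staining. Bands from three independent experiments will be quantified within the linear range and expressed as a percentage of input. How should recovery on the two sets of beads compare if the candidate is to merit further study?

I know GST pull-downs work best with soluble protein regions that fold in bacteria and bind without eukaryotic modifications. Does this bait qualify? It is a 420-residue piece of a cytoplasmic protein, giving a fusion of roughly 73 kDa, and nothing stated suggests a need for glycosylation or membrane insertion. Ponceau staining should reveal serious degradation, and poor folding would make a negative result less informative.

Could truncation and overexpression create binding? A fragment can expose a normally buried surface, and abundant Beclin 1 has a coiled coil that may stick weakly. To mislead me, that binding would have to favour the fusion, survive four washes and echo the two-hybrid result. That is possible, but I see no particular reason to expect it here, and this experiment only decides whether native proteins are worth testing. General stickiness to beads or GST is controlled, and equal masses would give nearly threefold more GST molecules in the control, making the comparison conservative.

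I would pursue Beclin 1 if recovery is clearly higher on GST–FYVE-CENT in all three experiments, ideally severalfold or more, with little or none on GST alone and comparable bait loading. As a rough guide, recovering one to a few percent of input is respectable, and a band matching the input lane represents 5%. Similar recovery on both would give no support. Selective recovery supports an association, possibly bridged by lysate proteins, and justifies endogenous co-immunoprecipitation next.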